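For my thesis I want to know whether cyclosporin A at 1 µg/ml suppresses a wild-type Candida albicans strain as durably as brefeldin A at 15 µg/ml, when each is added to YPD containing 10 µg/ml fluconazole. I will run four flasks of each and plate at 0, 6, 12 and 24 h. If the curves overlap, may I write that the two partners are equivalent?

Each point on a kill curve comes from the cells able to form colonies at that moment, so it does not show what those survivors do next. Expect your two treatments to give similar counts at 24 h and then part ways. By 72 h the cyclosporin flasks will be repopulating, while the brefeldin flasks will sit at or below detection. Add platings at 48 and 72 h, even for flasks that look empty. Use your first-day curves to describe speed, and write your conclusion about durability from the 72 h counts.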